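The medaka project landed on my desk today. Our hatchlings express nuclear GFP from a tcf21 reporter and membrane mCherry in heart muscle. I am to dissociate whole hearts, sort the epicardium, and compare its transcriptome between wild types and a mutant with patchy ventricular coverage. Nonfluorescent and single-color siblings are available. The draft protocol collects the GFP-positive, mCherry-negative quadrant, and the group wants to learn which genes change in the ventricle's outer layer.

Above all, I need to see whether any epicardial cells are red in the intact heart before I throw red events away. I will take sensitive confocal images at the sorting stage and count green-only and double-positive cells on the ventricle and outflow tract. I must use individual sections, because projections blend epicardium with the muscle underneath.

My concern comes from larval zebrafish, where some ventricular epicardial cells show faint myocardial reporter signal. Rejecting them depletes the ventricular contribution and probably inflates that of the outflow tract. The evidence covers one reporter pair at one age, and the cause is unknown, so medaka need their own check.

Next I will set thresholds with the control siblings and display mCherry for every live green singlet. If imaging places double positives in the epicardium, I will keep them, and define cardiomyocytes as red without green. If the epicardium has no red signal, the draft can stand.

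To estimate the cost of exclusion, I will take V ventricular cells, O outflow tract cells and an excluded ventricular fraction f. Assuming equal recovery, the outflow tract share moves from O/(O+V) to O/[O+(1−f)V]. Hypothetically, V = 80, O = 20 and f = 0.5 would turn a fifth into a third.

The mutant's patchiness could also shift that mixture and imitate expression changes. I will log each sample's double-positive fraction, match coverage where I can, and verify that the chosen mutants still show the phenotype.

Afterward I will compare the sorted double-positive fraction with my image counts. I want postnb, wt1a and aldh1a2 orthologs enriched and sarcomeric transcripts low against cardiomyocytes, since true doublets remain possible. Those markers cannot tell me the regional balance.

Because our question is ventricular, I will also trim off outflow tracts before dissociation. Widening the gate would leave their cells in the tube.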